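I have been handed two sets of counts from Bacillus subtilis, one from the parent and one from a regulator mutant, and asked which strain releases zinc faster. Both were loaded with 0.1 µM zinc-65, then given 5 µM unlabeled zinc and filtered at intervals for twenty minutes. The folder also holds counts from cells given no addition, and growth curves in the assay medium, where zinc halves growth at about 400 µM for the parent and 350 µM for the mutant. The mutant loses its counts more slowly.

Could the chase itself be slowing the mutant? That happens when added metal approaches a strain's half-inhibitory concentration, because the surplus can inhibit cells and dilute the tracer inside them. Here, though, 5 µM is no more than a seventieth of either strain's value, while still being fifty times the tracer. I have no reason to change the dose. I will fit C(t) = C0 × exp(−kt) as usual, compare k and retained label alongside the unchased controls, and report that the mutant has slower net zinc efflux.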